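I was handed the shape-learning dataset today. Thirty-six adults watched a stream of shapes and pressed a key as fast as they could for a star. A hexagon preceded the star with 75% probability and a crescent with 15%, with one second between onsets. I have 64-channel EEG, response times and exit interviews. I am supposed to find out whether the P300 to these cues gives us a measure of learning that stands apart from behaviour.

My worry about hexagon minus crescent is that someone could know the rule, rarely act on it, and look ignorant. I need to vary cue and speed separately.

I'll keep cues followed by detected stars, split early from late blocks, and separate people who stated the rule from those who couldn't. The latter are my alertness control. I'll take parieto-occipital amplitude at 300–600 ms, plus the central negativity at 600–900 ms for preparation.

First, each crescent trial gets the same person's nearest unused hexagon trial with a response time within 5 ms. I'll average hexagon minus crescent, then redo it at 10 and 15 ms. I must check leftover speed gaps and who supplies pairs, since people who ignore cues match most easily.

Second, I'll pair hexagon trials from the fastest and slowest thirds and average fast minus slow.

Both get intervals bootstrapped by participant. If matching erases the original difference and speed recreates it, I'm measuring cue use, and knowledge must come from the interviews. Labs haven't found this consistently, so I'll check before assuming it.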